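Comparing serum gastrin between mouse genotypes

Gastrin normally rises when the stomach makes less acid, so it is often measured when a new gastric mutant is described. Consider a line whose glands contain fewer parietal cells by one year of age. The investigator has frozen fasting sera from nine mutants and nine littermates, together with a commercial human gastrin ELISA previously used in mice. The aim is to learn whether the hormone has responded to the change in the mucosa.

Similar readings in the two groups are meaningful only if the assay can detect raised mouse gastrin. A human kit may fail through weak recognition, poor sensitivity or serum background while its standards behave perfectly. How often this happens is unknown, so each kit needs a biological test.

Include sera from several mice with established hypergastrinaemia and from matched normal animals, all fasted and handled alike. Perform spike recovery, and dilute a high serum into the normal range. These checks supplement the control animals but cannot replace them.

Calculate the control ratio as exp(mean ln high − mean ln normal), with a Welch confidence interval on the log scale. Proceed to the same calculation for the genotypes only when the controls separate clearly and by about the expected factor. A missing or greatly diminished elevation makes the run uninformative, and reserved aliquots should then be measured by a radioimmunoassay validated for mice. In this example, the loss of parietal cells would justify a second assay for any apparently normal result.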